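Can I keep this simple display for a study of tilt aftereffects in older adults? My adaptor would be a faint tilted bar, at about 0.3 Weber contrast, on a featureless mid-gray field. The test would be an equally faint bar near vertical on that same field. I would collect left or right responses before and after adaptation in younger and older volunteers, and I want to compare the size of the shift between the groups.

A tilt aftereffect depends partly on the resemblance between the backgrounds seen during adaptation and testing. With bars as faint as yours, there is a clear loss when one sits on 1/f noise and the other on gray. Transfer from a contour made of offset lines is likewise reduced when the test bar appears on a blank field.

Your two bars sit on the same featureless gray, so that resemblance is already complete. Low contrast does not itself create a mismatch, and there are no lines or textures in the adaptor for the test to reproduce.

Fit each volunteer's responses to find the angle judged left and right equally often, once without adaptation and once with it. Subtract the first from the second so that a standing bias in perceived vertical does not count as an aftereffect. Use the same timing and adaptor angles for both ages, and compare those individual shifts between groups with a confidence interval. Go ahead with plain gray for both bars.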